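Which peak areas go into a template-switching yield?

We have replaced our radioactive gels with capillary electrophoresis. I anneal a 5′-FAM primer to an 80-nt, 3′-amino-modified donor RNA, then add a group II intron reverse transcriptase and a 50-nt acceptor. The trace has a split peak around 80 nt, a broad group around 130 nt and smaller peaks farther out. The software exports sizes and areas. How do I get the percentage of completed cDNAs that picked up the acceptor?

You need to know what is in those peaks, and that takes sequencing. A capillary separates by size just as a gel does. Your enzyme can finish one donor and enter another at its end or internally, despite the amino group. Copying 50 nt of a second donor gives 130 nt, exactly as copying your acceptor does. Unannealed primer may also start directly at a template end and yield a long product without switching.

1. Run no-acceptor and primer-plus-acceptor controls alongside the full reaction, and check annealing on a native gel. Examine the no-acceptor trace near 130 nt as well as 160 nt.
2. Integrate the completed donor peak, including the part lengthened by non-templated additions, to get U. Omit primer and shorter products.
3. Group all longer peaks into size windows and record each area, I. There is one dye per molecule, so apply no length correction.
4. Cut the matching windows from a preparative denaturing gel and sequence them. Ligate an adapter to the cDNA for amplification, because an acceptor-specific primer would hide the molecules you are looking for. Roughly 100 independent reads per window give fractions within about ten percentage points.
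5. In each window, score c, the share of all reads starting with a correctly primed, finished donor copy, and a, the share of all reads where such a copy proceeds into acceptor. Tolerate a few extra junction bases, usually A. Count molecules once, and say whether acceptor after a second donor qualifies.
6. Report 100 × Σ(I × a) / [U + Σ(I × c)].

The evidence for mixed products comes from one enzyme, the formula has not been validated, and amplification can skew the shares. Compare your inferred donor-derived signal with the no-acceptor trace, expecting only rough agreement because the templates compete. If both show negligible side products, areas alone will do under those conditions. Without sequencing, raw areas give an upper bound and control subtraction gives an approximation.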